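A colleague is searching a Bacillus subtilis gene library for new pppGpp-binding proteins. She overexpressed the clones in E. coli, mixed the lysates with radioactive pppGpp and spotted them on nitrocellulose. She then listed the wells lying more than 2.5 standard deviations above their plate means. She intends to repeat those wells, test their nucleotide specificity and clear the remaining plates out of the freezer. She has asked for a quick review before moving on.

She should keep the plates and screen all of them again with 100 µM unlabeled GTP before spending lysate on repeats.

Her current list may omit the selective proteins she would most like to find. Host GTP-binding proteins capture pppGpp in every lysate, and overexpressed ones can stretch a plate's distribution, lowering everyone else's score. At a shared site, GTP multiplies the probe's apparent Kd by 1 + [GTP]/Kd(GTP), so it should weaken this binding while largely sparing selective proteins. If she applies competition only to her hits, an overlooked protein never gets that chance.

I recommend the following sequence.

1. Test empty vector, a known selective binder and a GTPase with and without GTP. Background and GTPase signal should drop while the selective binder remains distinct. Otherwise, titrate the competitor.
2. For every clone, combine 10 µL lysate with 10 µL of roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, including GTP for this pass. After 10 minutes at room temperature, spot about 2 µL.
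3. Compute fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal.
4. Compute Z = (fraction bound − plate mean)/plate standard deviation, keeping plates and conditions separate and omitting added controls.
5. Retain wells above 2.5 in either pass. Demanding both would lose each pass's unique finds.
6. Treat hits that survive or appear with GTP as possibly selective, and those that disappear as probably binding GTP too. Examine raw fractions, since a tighter distribution alone raises Z.
7. Verify candidates using purified-protein binding curves and unlabeled competitors.

She should not count on a particular number of additions. Support for the gain is narrow, and the background explanation has not been tested on its own. Her controls and purified proteins will show whether it helps this library.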